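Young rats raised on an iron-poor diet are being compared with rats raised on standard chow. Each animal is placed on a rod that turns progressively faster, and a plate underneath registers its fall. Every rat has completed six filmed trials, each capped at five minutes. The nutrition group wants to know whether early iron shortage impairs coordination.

Consider what fills the time before a fall. A rat first keeps pace. It then either drops or grips the rod and gets carried around, perhaps stepping again afterward.

Let T be the time of the fall or cap. Let W be the time of the first complete passive revolution, with W = T if none occurs. The remainder is R = T − W. Since T = W + R in every trial, the differences between diet means obey

ΔT = ΔW + ΔR.

The plate supplies only ΔT, so poorer holding on can pass for clumsiness. Ending trials at the first revolution supplies only ΔW, so a real effect in ΔR disappears.

Therefore, read both times and the number of revolutions from each film, flagging capped and rotation-free trials. Compare T, W, R and counts by diet and sex, with trials as repeated measures. If R is often zero, bootstrap whole rats for confidence intervals.

Reduced W fits impaired coordination. Reduced R with fewer revolutions suggests less ability or willingness to cling, so check weight and grip. Call walking preserved only if the interval for ΔW excludes a meaningful loss. If these rats hardly ever rotate, R vanishes and T suffices.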